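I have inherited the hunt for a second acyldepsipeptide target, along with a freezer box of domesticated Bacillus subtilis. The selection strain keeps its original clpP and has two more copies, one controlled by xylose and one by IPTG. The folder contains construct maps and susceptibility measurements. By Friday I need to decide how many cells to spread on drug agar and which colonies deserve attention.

Most people would multiply three mutation frequencies and plate heavily. But a single missense copy that spoils assembly can capture wild-type ClpP in inactive oligomers, so I'll assume the parental frequency, roughly 10⁻⁶. Spreading 5 × 10⁷ cells should then give fifty colonies. With so little precedent, I'll plate the parent too.

I'll also compare both strains' ClpP levels, crossing inducers with drug, since exposure can make native output eclipse the rest. Highly resistant colonies probably carry native mutations, and milder ones added-copy mutations. Only isolates with all three copies and promoters intact merit genome sequencing.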